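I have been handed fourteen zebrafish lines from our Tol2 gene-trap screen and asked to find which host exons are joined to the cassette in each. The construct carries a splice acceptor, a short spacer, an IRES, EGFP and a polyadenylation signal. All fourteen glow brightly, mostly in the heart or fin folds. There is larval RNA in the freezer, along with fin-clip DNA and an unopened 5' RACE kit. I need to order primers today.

The usual choice is to prime just after the acceptor, sparing reverse transcriptase the structured IRES. But if splicing uses a cryptic acceptor just before EGFP, those primer sites leave with the intron. I would get nothing, or a minority isoform that makes the map look right. Brightness cannot reassure me, because the shortened transcript can still make EGFP. Nor can splice prediction, since both acceptors may score alike.

Every transcript that produces fluorescence must contain the EGFP coding sequence, so I will work from there.

1. I will order three antisense primers, counting from the EGFP start codon: one at 200–300 for reverse transcription, one at 120–180 for outer PCR and one at 50–100 for inner PCR. They must avoid stretches shared with any other fluorescent marker in these fish.
2. I will run each line separately and sequence the products, including bands too short to contain the IRES. Those could be the real answer.
3. In each sequence, I will read upstream from EGFP until the match to the cassette ends, trim off the cassette bases and map the remainder.
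4. I will check that the junction follows an AG in the cassette and coincides with a host splice donor. A hit far ahead of a coding region may be an unannotated untranslated exon.
5. Flanking PCR on the fin-clip DNA should confirm that the insertion lies downstream of that donor, correctly oriented.
6. Finally, I will compare acceptors across lines. Wherever the IRES is missing, I cannot assume that translation is independent of the host reading frame.

The evidence for this bypass is narrow, and these primer positions are reasoned starting points. Our cassette may splice as drawn. If my sequences show that the mature transcripts keep the spacer and IRES, I can prime there next time.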